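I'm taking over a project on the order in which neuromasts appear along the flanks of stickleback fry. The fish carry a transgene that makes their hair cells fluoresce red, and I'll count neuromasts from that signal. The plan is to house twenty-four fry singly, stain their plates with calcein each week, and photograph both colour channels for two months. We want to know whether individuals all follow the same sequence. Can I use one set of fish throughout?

The thing that would make me hesitate over following the same fry is repeated DASPEI staining. It can leave neuromast labelling unreliable in developing sticklebacks, although that is known only informally and experience varies between labs. If I were relying on that dye, I'd test restained fry against siblings of the same stage getting their first dose.

My neuromast signal, however, comes from a protein that the hair cells make themselves. These fish never go into DASPEI, so that concern doesn't apply. The only dye they meet repeatedly is calcein, which works well weekly for following plates over about two months.

Each week I'll stain for 10 minutes with 0.2% calcein in zebrafish embryo medium, rinse, anaesthetise and photograph the same flank in both channels. I'll record body length, plates and neuromasts by segment under each fish's number, then compare the sequences between individuals.

Splitting the fish into separate groups would throw away the individual histories that the project needs. I'll follow all twenty-four from start to finish as planned.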